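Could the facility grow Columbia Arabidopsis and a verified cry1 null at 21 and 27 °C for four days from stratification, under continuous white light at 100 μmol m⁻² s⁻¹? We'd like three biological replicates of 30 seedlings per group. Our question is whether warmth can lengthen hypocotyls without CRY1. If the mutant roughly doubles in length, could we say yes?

Residual protein would ordinarily be the objection, but a verified null removes it.

You are testing one cue at a single setting of another that controls the same growth. Such designs can mislead when the conclusion depends on the size or ranking of responses, since these may change with the setting. In this assay, intensity, schedule and day length jointly determine both. Wild type barely responds under your conditions, but responds strongly at about 10, or after four cool days. In those regimes it appears to overtake cry1 in percentage terms, for unknown reasons.

Your claim, however, needs no ranking. If seedlings without CRY1 reproducibly grow longer in warmth, the response can occur without it, whatever wild type does here or elsewhere. So yes, you could say that. We'll run the plates as requested and send lengths and percent increases for each replicate.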